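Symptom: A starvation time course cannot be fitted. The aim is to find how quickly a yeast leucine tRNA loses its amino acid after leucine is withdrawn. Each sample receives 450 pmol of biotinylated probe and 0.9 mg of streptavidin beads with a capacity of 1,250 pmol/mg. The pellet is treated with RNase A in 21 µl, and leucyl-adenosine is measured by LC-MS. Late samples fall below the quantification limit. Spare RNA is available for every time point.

The usual remedy is to give faint samples extra beads, but that can lower recovery and mimic faster loss of charging. In so small a digest, twice the necessary beads may leave less than half the signal. Instead, use 1.25 × probe ÷ capacity, which comes to 0.45 mg. Rerun the whole course at that mass before fitting, raising RNA input equally throughout if you need more sensitivity. The penalty has not been widely tested, so first compare half, once and twice that mass on pooled RNA, keeping the lowest with near-maximal signal.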